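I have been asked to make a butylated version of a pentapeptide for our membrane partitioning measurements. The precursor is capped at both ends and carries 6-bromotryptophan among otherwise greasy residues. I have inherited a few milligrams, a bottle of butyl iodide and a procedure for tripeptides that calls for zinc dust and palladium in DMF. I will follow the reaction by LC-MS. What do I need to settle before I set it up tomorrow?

Solvent comes first. Tripeptides may dissolve happily in DMF, but my greasier peptide might not, and then I should expect a sluggish Negishi coupling with much of the bromine replaced by hydrogen. I cannot count on heat or extra zinc to fix that. I will test a little at reaction concentration and, if it stays cloudy, make up dry 3:2 DMF/DMSO. Going entirely to DMSO is tempting, since the chemistry tolerates it, but keeping DMF in the majority should give more product. That guidance rests on thin evidence, so I will also try 3:1 if I can spare the material.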